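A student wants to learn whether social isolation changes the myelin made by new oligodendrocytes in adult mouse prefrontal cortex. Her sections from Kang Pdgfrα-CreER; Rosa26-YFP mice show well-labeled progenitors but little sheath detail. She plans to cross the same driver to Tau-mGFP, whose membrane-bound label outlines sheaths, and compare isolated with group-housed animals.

Labeling arises wherever Cre has recombined a reporter that the cell expresses, so specificity belongs to the pair.

**What might her cross show?** Kang with Tau-mGFP can produce widespread GFP that hides individual cells, even after one tamoxifen dose. Evidence is limited, and the cause is unknown.

**How should she trace?** She should use the weaker Rivers Pdgfrα-CreERT2, which labels some progenitors and their progeny, checking for resolvable cells at days 7 and 30.

**How can she confirm altered oligodendrocyte production?** She should give EdU to Kang mice lacking Tau-mGFP and compare EdU-positive, CC1-positive cell densities.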